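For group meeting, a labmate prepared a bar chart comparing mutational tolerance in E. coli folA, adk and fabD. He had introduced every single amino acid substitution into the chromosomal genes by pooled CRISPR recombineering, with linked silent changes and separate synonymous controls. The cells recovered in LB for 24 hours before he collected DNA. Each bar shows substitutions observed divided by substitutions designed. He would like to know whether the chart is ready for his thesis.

The DNA was collected only 24 hours after editing, and all three genes are essential. At that stage, cells with lethal substitutions can still supply reads, probably helped by leftover enzyme. Because the delay varies by gene, the bars can be too tall by unequal amounts. An excess of several percentage points could reorder close bars, and no established factor corrects it. The chart should be redrawn after dropout has settled in every library.

He can keep the present data as his recovery baseline, with the proportion of synonymous controls detected serving as editing coverage. Next he should grow each library overnight, save a sample as generation zero, and start three cultures from it. These must stay at or below an OD600 of 0.5. Every transfer needs roughly 1,000 edited cells per variant, which means 10,000 total cells per variant if a tenth are edited. Each passage contributes log2(final OD/starting OD) generations, and he should collect DNA when the total reaches 5, 10 and 15.

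The deciding plot shows, for each gene, the fraction of edits with under about ten reads over time, at matched depth per variant. If all three curves have flattened by generation 15, that is his endpoint. If one still climbs, all three libraries continue. The new bars are endpoint substitutions divided by designed substitutions, using reads with both the substitution and its silent changes. He should show how far each bar fell.

To recognise slow growers, which extra growth may also remove, he should fit log frequency against generations for variants starting with five or more reads, weighting by inverse Poisson variance. Survivors whose slopes are strongly negative after subtracting the mode get flagged as impaired or still declining. Finally, he should verify loss of catalytic substitutions, compare independently built libraries, and reconstruct any implausible survivor.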